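A geneticist would naturally assume that pooling every accessible DNA region in a tissue gives the best chance of finding binding sites disrupted by variants. But a protein working in one cell type gets drowned out by irrelevant regions. You find it by narrowing the test to that cell type.

Now take cells lining a blood vessel. A regulator shuts down activation of the signalling protein Rho at the bottom membrane, yet grind up the cells and activity looks undiminished. In both cases, something large happens in one compartment and the aggregate barely notices.

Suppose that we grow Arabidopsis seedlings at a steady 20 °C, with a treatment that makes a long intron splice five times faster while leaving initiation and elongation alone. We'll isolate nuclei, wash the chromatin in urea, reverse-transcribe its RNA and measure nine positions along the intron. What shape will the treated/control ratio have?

Notice that we, too, are measuring an aggregate, and whatever else it includes can mask our response. Our compartment of interest is nascent RNA, which declines toward the 3' end. Faster splicing subtracts the same amount everywhere, so you'd predict a falling ratio.

Our counterpart to the rest of the cell is excised introns, or lariats. If they linger on chromatin and are slowly eaten from the 5' end, they add an opposite slope, which is worse than dilution. The ratio could be flat, and you'd wrongly announce reduced initiation.

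That probably happens at one plant gene, though retention hasn't been measured directly. So don't assume that washed means nascent. Tile total RNA too, and inspect the calibrated control. If it climbs, degradation is probably slower than elongation, and our treatment should give a rising total RNA ratio. If it declines, a rising ratio would signify slower splicing. Then, because primers can't separate these compartments, fit both profiles with a lariat term and a retained fraction.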